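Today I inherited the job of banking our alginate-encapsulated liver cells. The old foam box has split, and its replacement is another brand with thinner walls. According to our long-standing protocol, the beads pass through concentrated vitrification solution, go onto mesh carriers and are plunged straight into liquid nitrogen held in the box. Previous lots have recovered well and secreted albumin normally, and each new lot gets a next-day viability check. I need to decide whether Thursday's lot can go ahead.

My first thought is to ask whether the foam sets the cooling rate. It does when vials sit inside a passive container in a −80 °C freezer, because their heat has to escape through the walls. In that arrangement, changing brands could shift cooling time severalfold, and a good stain the following day might hide cells that later stall or die. I would want a temperature trace before committing a lot.

Here, though, the beads are vitrified by direct contact with liquid nitrogen. Their cooling depends on the carrier, the volume of liquid on it and the plunge, and none of those has changed. The nitrogen sits at about −196 °C whichever box holds it. A target of 1 °C/min has no bearing on this process, so I have no slow-cooling curve to verify.

Thinner walls may boil nitrogen off sooner, so I will keep it topped up as always. I will go ahead on Thursday with the usual exposure times and carrier loading, and run the standard next-day check.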